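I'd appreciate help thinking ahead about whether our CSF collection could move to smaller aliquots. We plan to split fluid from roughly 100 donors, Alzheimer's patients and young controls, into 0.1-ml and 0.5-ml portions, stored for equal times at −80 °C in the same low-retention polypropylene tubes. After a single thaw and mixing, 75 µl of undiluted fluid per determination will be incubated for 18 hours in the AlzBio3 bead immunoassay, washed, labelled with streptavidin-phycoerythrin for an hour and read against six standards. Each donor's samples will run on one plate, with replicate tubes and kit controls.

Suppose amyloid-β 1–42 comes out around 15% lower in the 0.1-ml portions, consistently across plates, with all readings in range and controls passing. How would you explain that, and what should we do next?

Amyloid-β 1–42 is hydrophobic and sticks to plastic, including low-retention polypropylene. In the same tube, 0.1 ml has roughly twice the wetted surface per unit volume that 0.5 ml has, and more if mixing spreads it up the walls. CSF contains little protein to block that surface, so losing an extra 15% is quite plausible. Evaporation would push the concentration the other way.

Could the bead assay itself create the difference? It would have to treat the two portions differently, yet each well receives 75 µl of the same donor's undiluted fluid, on the same plate, against the same standards. Calibration bias and donor-specific matrix effects are shared by both. Storage time and thawing are matched too, so the difference arises in the tubes, and repeating the comparison on another platform is unlikely to change your decision.

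The best explanation is therefore greater adsorption from the smaller aliquots. A 15% loss could move donors near a diagnostic cutoff into the amyloid-positive range, so keep 0.5 ml as your standard and avoid mixing sizes within an analysis. If you need smaller portions, run a paired pilot at both volumes, with and without about 0.05% Tween-20 added before aliquoting. Closing the gap would support adsorption and give you a workable route to 0.1 ml, although you would need to re-establish cutoffs because detergent changes recovery.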